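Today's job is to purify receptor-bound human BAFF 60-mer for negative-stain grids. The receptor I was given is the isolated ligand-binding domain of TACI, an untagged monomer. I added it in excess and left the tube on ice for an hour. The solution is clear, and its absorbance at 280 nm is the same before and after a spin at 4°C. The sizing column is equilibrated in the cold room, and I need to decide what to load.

Hastily assuming that the complex had pelleted would make me discard the liquid that holds it. Cold precipitation is a concern when BAFF 60-mer meets a bivalent Fc fusion such as atacicept, and then the pellet needs saving, warming and running at room temperature. My receptor is monomeric and cannot bridge particles, and the spin removed no measurable protein. There is nothing to recover. I will load the supernatant in the cold room as usual, confirm both proteins in the early peak by SDS-PAGE and make the grids.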